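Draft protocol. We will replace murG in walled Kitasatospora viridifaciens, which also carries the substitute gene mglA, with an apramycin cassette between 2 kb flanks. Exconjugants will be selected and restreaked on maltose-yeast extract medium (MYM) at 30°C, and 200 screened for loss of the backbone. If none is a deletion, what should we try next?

Comments. This draft assumes that a mutant can be isolated on any medium that would support its later growth. Surviving the loss of a gene and living without it afterwards are separate demands, and a condition can meet the second while failing the first. More screening then just repeats the obstacle.

Here, empty screens would make murG look essential although MglA can replace it. Expect MYM to fail for recovery, even though established deletions grow and sporulate normally on it. High-sucrose L-phase medium (LPMA) does yield them. The reason is unknown, and the evidence is qualitative. Change the medium before rebuilding the construct.

1. Prepare LPMA with 20% sucrose, 0.5% each of glucose, yeast extract and peptone, 0.01% magnesium sulfate heptahydrate and 0.75% agar. After autoclaving, add 25 mM magnesium chloride and 5% horse serum.
2. Select on it at 30°C, overlaying after about 20 hours with apramycin at 50 µg/mL and nalidixic acid against the donor.
3. Restreak and screen on LPMA too, since the gene goes at the second crossover.
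4. Confirm by sensitive PCR that no intact murG remains, and only then move to MYM.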